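A rubber hand lies beside a volunteer's visible right hand, and both are brushed together. Both can seem to be the volunteer's own, and to feel the brush. Substituting a left rubber hand reduces ownership while touch ratings stay high, so averaging the two ratings blunts the effect.

Similarly, the kinase Akt can markedly alter the protein complexes that it holds, but it holds only a tiny share of them. A blot of all the complexes looks unchanged, and the alteration appears when only those attached to Akt are recovered.

Each total buries a selective change under something that hardly moves.

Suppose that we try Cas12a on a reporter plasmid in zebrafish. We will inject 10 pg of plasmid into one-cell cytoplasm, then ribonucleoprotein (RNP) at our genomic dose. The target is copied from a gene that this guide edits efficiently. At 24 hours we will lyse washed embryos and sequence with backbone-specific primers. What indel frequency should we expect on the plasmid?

Nuclear plasmid is the counterpart of the ownership rating and the Akt-bound complexes. Cytoplasmic plasmid is the steady background, since it probably escapes editing in Cas9 experiments. Suspect the same with Cas12a, and expect a value well below the genomic one, perhaps undetectable, which could be misread as an inability to edit plasmids. The size of the shortfall cannot be predicted. Questionnaire items can be rescored, but these molecules need separating before lysis.

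1. Begin with twice the genomic RNP dose, a rule borrowed from Cas9.
2. Homogenise twenty dechorionated embryos on ice. Spin at 10,000 × g for 8 minutes and save the supernatant.
3. Resuspend the pellet and purify nuclei through 1 M sucrose at 5,000 × g for 8 minutes, twice.
4. Extract DNA and sequence the plasmid from both fractions. If cytoplasmic copies are masking edits, the nuclei should score higher, and theirs is the value to report.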